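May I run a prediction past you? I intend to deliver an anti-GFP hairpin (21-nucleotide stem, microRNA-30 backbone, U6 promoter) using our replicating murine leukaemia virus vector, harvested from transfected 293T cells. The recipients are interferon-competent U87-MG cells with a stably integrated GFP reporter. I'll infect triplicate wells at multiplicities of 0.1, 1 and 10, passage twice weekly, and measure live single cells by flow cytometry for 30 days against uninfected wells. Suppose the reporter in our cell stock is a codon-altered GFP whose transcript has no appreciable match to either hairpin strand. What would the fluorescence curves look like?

Silencing needs a guide strand that pairs with the reporter transcript. Your codon-altered GFP makes a fluorescent protein but offers neither strand a target, so the hairpin can be expressed and processed perfectly well without reducing it. The virus should still spread through the dividing cells, fastest at the highest multiplicity, but that only delivers more of an ineffective guide.

Could an interferon response lower fluorescence anyway? It would have to suppress translation or degrade RNA substantially, for days, to deplete a protein as stable as GFP in cells that still pass your live gate. That is unlikely here. A 21-nucleotide stem is shorter than the roughly 30 base pairs needed for efficient PKR activation, and a microRNA-30 hairpin made in the nucleus is processed much like an endogenous microRNA. Murine leukaemia virus is also a weak interferon inducer and generally spreads in U87-MG with little cytopathic effect. A heavy inoculum of 293T supernatant might cause a brief wobble at a multiplicity of 10, but I wouldn't expect sustained loss.

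I would expect essentially flat curves at all three multiplicities, overlapping the uninfected wells for the full 30 days, in both median fluorescence and percentage GFP-positive. There should be no dose-ordered decline or later rebound, and any slow reporter drift should appear in the uninfected wells too. Those curves would say nothing about whether the vector spread or the hairpin works. To test knockdown, use a reporter containing the target site or redesign the hairpin against your actual GFP sequence.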